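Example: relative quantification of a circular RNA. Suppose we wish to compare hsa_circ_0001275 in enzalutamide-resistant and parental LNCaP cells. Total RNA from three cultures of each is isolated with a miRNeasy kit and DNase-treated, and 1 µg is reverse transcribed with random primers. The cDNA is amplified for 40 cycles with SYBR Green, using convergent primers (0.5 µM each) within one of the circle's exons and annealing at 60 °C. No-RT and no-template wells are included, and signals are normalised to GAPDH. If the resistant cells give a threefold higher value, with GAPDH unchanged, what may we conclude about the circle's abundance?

Let's draw the host gene's linear transcript and, beside it, the circle made by back-splicing some of its exons. The exon we are amplifying has the same sequence in both. The only sequence unique to the circle is the back-splice junction, where the end of a downstream exon joins the start of an upstream one.

Now we add our primers, facing each other within that exon. They give an identical product from the circle, the linear mRNA and any unspliced precursor. Random priming copies all of these, and nothing in the preparation removes linear RNA. Our controls cannot reveal this, because the no-RT wells test for DNA, the no-template wells test for contamination, and GAPDH corrects for input. Even the melt curve would show one clean peak.

How much could it matter? We could read the signal as the circle only if circles supplied nearly all the template in both lines. That happens for some genes, but the linear transcript is usually more abundant, and we have no evidence otherwise here. Suppose, for illustration, that the circle supplies a tenth of the parental signal. A rise of about 3.2-fold in linear RNA would then triple the total with no change in the circle. So would a 21-fold rise in the circle alone. The circle could even fall while the total rose.

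We can therefore conclude only that RNA containing this exon is about threefold more abundant in the resistant cells, and the circle's abundance remains undetermined. To measure it, we should use divergent primers that amplify across the back-splice junction, sequence the product, and confirm that its template survives RNase R while the linear message is depleted. We can then quantify it in the existing random-primed cDNA, alongside a host-mRNA assay in exons outside the circle.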